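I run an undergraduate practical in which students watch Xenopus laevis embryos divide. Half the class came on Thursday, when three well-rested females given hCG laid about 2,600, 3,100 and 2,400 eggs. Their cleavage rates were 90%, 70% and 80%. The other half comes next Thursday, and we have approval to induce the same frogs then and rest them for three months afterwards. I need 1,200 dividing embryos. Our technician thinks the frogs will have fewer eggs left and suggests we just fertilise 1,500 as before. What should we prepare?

Prepare to fertilise about 2,400 eggs. Running out is unlikely, because the ovary carries oocytes at all stages and a second clutch after one week is usually about as large as the first. Those eggs may be harder to fertilise, however, and 1,500 could give you fewer than 800 embryos.

1. Write down each frog's egg count and cleavage proportion from Thursday. Ideally, each proportion should come from about 200 eggs.
2. Assume similar egg counts next week, but multiply each proportion by 0.65. Your planning rates become about 0.585, 0.455 and 0.52.
3. Divide the embryos wanted from each frog by her planning rate. For 400 embryos apiece, you need about 690, 880 and 770 eggs. Each figure is well within her expected clutch. Allow about one and a half times your previous number of dishes, with enough sperm suspension to match.
4. Label the dishes by female and do not mix clutches. Both egg number and cleavage vary widely, and one frog may give you almost nothing.
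5. Fertilise an early batch and score it as soon as the first divisions are clear. If it falls short, inseminate more eggs from the best female while she is still laying.

Regard 0.65 as a safety allowance. The decline is less well supported than the steady clutch size, and the true factor could be nearer 0.8. Applying it to rates as high as yours is also an extrapolation. Over several runs of the practical, divide mean second-week cleavage by mean first-week cleavage and use that ratio instead. When possible, fertilise eggs from rested females with the same sperm on the same day, so that a bad morning is not blamed on re-induction.

Keep the three-month rest as approved. A second ovulation temporarily raises stress hormone levels further, and this plan does not extend to a third week.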